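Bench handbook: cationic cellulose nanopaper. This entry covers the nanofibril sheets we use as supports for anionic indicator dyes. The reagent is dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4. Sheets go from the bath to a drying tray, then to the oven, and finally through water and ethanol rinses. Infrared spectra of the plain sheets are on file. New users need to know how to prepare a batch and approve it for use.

A pH 4 bath can leave almost none of this silane on fibrils that are washed before curing, probably because it condenses too slowly to stay put. Our sheets reach the oven before any rinse, so that loss cannot occur. Follow the usual acidic procedure.

1. Stir the silane in water/methanol at pH 4 in a fume hood. Mild acid promotes hydrolysis and keeps the resulting silanols from condensing quickly in the bath.
2. Soak the sheets until they are evenly wet, so that reagent reaches the whole surface. Put one sheet through a silane-free bath to serve as a blank.
3. Dry the sheets in the hood without rinsing. Evaporation leaves the silane on the cellulose and removes flammable methanol before heating.
4. Cure at 110 °C, starting with one hour, because heat drives the condensation that fixes the coating.
5. Rinse with water and then ethanol to remove loose reagent.
6. Compare infrared spectra with the blank. Approve the batch if added alkyl bands remain near 2850 and 1467 cm⁻¹. They show retention, although they do not prove covalent attachment.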